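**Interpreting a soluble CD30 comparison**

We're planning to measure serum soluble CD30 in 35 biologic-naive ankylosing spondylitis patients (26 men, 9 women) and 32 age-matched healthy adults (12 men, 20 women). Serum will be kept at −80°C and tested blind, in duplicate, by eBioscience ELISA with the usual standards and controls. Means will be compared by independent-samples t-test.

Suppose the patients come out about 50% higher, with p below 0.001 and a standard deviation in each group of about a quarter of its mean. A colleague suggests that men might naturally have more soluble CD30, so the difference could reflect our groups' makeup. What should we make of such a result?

Let's put numbers on the colleague's suggestion, because the imbalance is real: about 74% of our patients are men, against 38% of our controls. If men run higher, some of that will appear as a disease effect. We need to know how much.

We set the female mean at 1 and the male mean at r, and assume the disease does nothing. The patient mean is then 0.26 + 0.74r, and the control mean is 0.62 + 0.38r. If men were 20% higher, patients would come out about 7% higher. Even if men had double the female level, we would get only about 27%. To reach 50%, we need men to have nearly four times as much soluble CD30 as women.

Could a gap that large be hiding in our data? Our controls are a good mixture of both sexes, so a fourfold difference would split them into two clusters. That alone would give a standard deviation of roughly 65% of the mean, before any variation between individuals or assay wells. We are supposing only 25%. Even if sex explained all of that spread, men could be only about 1.6 times higher, producing a group difference of roughly 18%. Since people of the same sex also vary, the realistic contribution is much smaller.

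So we should take the result as good evidence that serum soluble CD30 is higher in these patients than in healthy adults. Sex could shift the size of the estimate modestly, but it cannot account for the difference. We can show this by plotting the values by sex and reporting the group effect from a regression that includes sex, where we should expect most of the 50% elevation to remain. The finding is an association with ankylosing spondylitis, and leaves open whether other inflammatory diseases would show the same rise.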